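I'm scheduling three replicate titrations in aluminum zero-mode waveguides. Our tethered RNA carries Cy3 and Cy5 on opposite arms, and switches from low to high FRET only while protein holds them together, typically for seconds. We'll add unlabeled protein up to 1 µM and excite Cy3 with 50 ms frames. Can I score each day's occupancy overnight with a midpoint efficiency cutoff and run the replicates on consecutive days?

Most people would ask about time resolution, but your frames are much shorter than your events.

I did pause over putting protein in such small wells, since walls can accumulate molecules through many weak contacts. When the protein carries the acceptor, that accumulation raises acceptor intensity A even under donor-only excitation, without lowering donor intensity D, and an efficiency cutoff reports false binding. One then has to require the donor drop, using A × (D − D0)², with D0 the molecule's unbound donor level and a threshold for each trace.

But the stuck protein must carry a dye to produce that signal. Both of your dyes are on the tethered RNA, so protein on the wall adds no Cy5 light. Make your normal background and bleed-through corrections, trim blinks and bleaching as usual, and let the midpoint cutoff run overnight. Go ahead and book the three consecutive days.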